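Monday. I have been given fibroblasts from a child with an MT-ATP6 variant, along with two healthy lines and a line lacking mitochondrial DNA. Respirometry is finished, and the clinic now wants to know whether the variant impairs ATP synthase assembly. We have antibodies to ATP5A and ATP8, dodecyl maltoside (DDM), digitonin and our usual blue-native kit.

My first thought is to use the kit and compare detergents. But what would free F1 in both lanes prove? Both would contain Coomassie G-250, which can itself separate F1 from Fo. It does so inconsistently, and I could mistake a fragile enzyme for one that never assembled. A caveat in my report would not fix that.

So my primary assay must be high-resolution clear-native PAGE. I will match DDM per gram of protein, add glycerol and Ponceau S, and separate 5–10 µg on a cold 3–12% gradient without Coomassie. Charge will come from 0.05% deoxycholate and 0.02% DDM in the cathode buffer (50 mM Tricine, 15 mM bis-tris, pH 7.0).

My semi-quantitative readout is ATP5A at about 610 kDa over all ATP5A in the lane, so I must retain the front. I need ATP8 to confirm that band, since an incomplete species can sit near 550 kDa. The line without mitochondrial DNA will show me real subassemblies, while the healthy lines should have almost nothing at 390 kDa.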